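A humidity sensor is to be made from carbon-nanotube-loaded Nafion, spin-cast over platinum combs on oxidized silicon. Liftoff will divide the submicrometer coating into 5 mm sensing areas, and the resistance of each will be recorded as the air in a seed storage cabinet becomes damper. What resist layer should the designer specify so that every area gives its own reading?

A resistance reading reflects whatever film lies between the electrodes. A tear removes conducting paths, while leftover film between sensing areas adds unwanted ones. Independent readings therefore require whole, isolated pads.

Those pads begin as liquid spun over a resist pattern. Reasoning only from their dried height leads to 1–2 µm resist, and deeper openings might seem likely to trap liquid. Practical experience, though not rigorously tested, points the other way: about 15–20 µm helps both plain and nanotube-loaded Nafion lift off properly. Perhaps deep wells keep the pads apart while they dry, or perhaps a thick layer better withstands the 2-propanol. Either possibility leads to the same choice.

So form the openings in 15–20 µm of AZ 4620. Start with Nafion diluted to 0.83% in 2-propanol, spun at 750–1000 rpm for 3–10 seconds and cured for 20 minutes at 120 °C. Verify undamaged resist before stripping and complete, separated pads afterward.

Only substantial development work or a loss of needed resolution justifies comparing thinner layers first. Without those costs, specify the thick resist.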